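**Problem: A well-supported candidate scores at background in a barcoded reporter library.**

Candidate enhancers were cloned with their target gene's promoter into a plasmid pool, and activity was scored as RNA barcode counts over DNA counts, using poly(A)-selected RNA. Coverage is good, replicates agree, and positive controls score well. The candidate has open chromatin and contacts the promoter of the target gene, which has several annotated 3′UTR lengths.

The usual remedy is more barcodes or deeper sequencing, but neither changes what the backbone can detect. Most backbones end in the SV40 polyadenylation site. It processes virtually every transcript, so an enhancer that yields more mature RNA by assisting cleavage at a weak site goes unnoticed.

**Solution:** Retest the candidate with two different endings.

1. Find the gene's proximal polyadenylation site. Suspect weakness if its usage is generally under about 30%.
2. Keep the native promoter and make a second backbone, substituting around 100 base pairs of that site, with its processing elements, for the whole SV40 site. Keep barcodes upstream of cleavage.
3. Assay equimolar constructs with and without the candidate in each backbone.
4. Divide the proximal backbone's fold change by the SV40 backbone's to estimate processing. Report both fold changes too, as a shrinking denominator can mislead.
5. Perturb the genomic element and quantify isoforms and total mRNA, including under an activating stimulus.

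**Caution:** Genome-wide support is weak. Confirm individual hits by read-through qPCR, and label SV40-only negatives as untested for processing.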